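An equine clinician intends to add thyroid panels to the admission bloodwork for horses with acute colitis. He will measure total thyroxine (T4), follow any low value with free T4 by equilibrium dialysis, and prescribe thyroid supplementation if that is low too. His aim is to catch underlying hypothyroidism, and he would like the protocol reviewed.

The prescription comes too early. Hospitalised, acutely ill dogs can have both values low with no thyroid disease, so he should check for the same behaviour in horses before trusting the panel.

He should resample recovered horses regardless of their first free T4, borrowing two to four weeks after discharge as a starting schedule. Canine results differ between laboratories, so he needs a local equine tally: among horses with low admission total T4 that later prove normal, how many had low free T4? Approve the sampling, but remove the automatic supplementation.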